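Dear student,

Can two boxes that end at the same temperature have had different histories? People who rear insect larvae know that they can. Moist feeds heat themselves, probably through microbes and larval growth, each on its own schedule. One can overheat midway and match its neighbour at harvest, so that only daily readings reveal the episode.

The end of a process, in other words, need not preserve any record of its middle.

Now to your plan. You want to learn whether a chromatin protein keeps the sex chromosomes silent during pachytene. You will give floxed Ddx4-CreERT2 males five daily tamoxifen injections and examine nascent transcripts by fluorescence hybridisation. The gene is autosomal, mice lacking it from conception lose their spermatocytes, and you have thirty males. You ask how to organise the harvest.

Your burst of heat is a wave of protein-deficient spermatocytes, and your cooling would be their death. Harvest late, and you may examine only cells that escaped deletion, find their sex chromosomes silent, and dismiss the protein.

There is one difference. The grower keeps measuring and harvests as planned, whereas you must move the harvest itself, because you need the affected cells.

Don't wait for divisions to dilute the protein. Spermatocytes can lose it within days, and if they die without successors, the negative fraction soon reverses its climb. Spend some males on days 0, 2 and 4 after the last injection. Count pachytene cells in sections against treated controls, since spreads give only proportions, and score protein loss. Collect the rest on the earliest day with a negative majority and nearly normal counts, accepting incomplete depletion.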